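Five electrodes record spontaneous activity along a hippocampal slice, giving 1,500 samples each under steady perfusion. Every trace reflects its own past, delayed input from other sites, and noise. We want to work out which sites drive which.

Write x_i(t) = Σ_j g_ij(past of x_j) + noise. Partial directed coherence (PDC) assumes every g is linear. If a few are quadratic, other channels plausibly become proxies, creating links network-wide. Phase shuffling destroys proxies too, so these links test significant.

We therefore need a criterion without that assumption. Repeatedly select the lagged variable w maximising the conditional mutual information I(target's future; w | already selected), until gains are insignificant. This underlies partial mutual information on mixed embedding (PMIME).

Distrust a much denser, conflicting PDC network entirely, although frequency-specific coupling can defeat PMIME instead. Evidence is mixed, so verify by simulation.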